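Read a bead assay hastily and you may throw away a good inhibitor. Compounds called molecular tweezers can stop one protein from gripping another, but some also cling to the beads used to collect the pair. They then look ineffective, possibly because too little remains in solution.

Microscopists can be fooled in the other direction. When they watch single molecules bind in tiny metal wells, fluorescent protein stuck to the well adds light that is counted as binding. In both trades the apparatus takes hold of molecules, so that they go missing from one place or turn up in another.

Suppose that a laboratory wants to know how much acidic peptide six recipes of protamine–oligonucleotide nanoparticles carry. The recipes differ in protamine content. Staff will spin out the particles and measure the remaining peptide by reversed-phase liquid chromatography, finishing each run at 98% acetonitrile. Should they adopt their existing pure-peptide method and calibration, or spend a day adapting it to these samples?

The chromatograph offers plenty of surface, and could produce both errors. Peptide that stays inside is lost from its own measurement, like tweezers on beads. When it emerges in the next run it adds false signal, like protein on a well. Standards that lose more than samples would make too much peptide seem free, and the particles would look emptier than they are.

An acidic peptide can do just this when protamine is scarce, and that powerful solvent finish may not prevent it. The day is worth spending. Whereas the tweezers call for a different assay, this one can be repaired with protamine itself, which possibly works by pairing with the peptide's charges.

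After removing the particles, add 75 µg/mL protamine to every standard and sample, even those already containing some, by mixing 10 µL of a 1.5 mg/mL stock with 190 µL. The evidence for that dose is slender, so make sure that nothing turns cloudy, run protamine alone after the strongest standard, and try more if a peptide peak still follows.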